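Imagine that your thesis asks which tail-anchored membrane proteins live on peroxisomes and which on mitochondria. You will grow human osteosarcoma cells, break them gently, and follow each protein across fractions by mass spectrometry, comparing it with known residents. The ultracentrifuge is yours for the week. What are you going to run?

Many of you will say a gradient. An 8–18% iodixanol gradient does resolve more overall, and it can tell these two apart. But in your cells, a fine series of progressively harder pelleting spins separates them better. Choose for the pair you need.

Now, results vary from lab to lab. In mouse liver, pelleting and then denser iodixanol does the job well. So rehearse, blotting each fraction for your two organelles, endoplasmic reticulum, lysosomes and endosomes. Start with the pelleting series, and keep it if both organelles repeatedly show patterns of their own.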